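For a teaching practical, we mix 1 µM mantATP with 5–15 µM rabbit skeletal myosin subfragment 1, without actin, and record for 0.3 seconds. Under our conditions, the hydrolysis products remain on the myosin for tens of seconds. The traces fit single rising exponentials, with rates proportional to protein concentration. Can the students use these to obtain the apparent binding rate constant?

Yes, they can plot the observed rate against myosin concentration and take the slope as usual.

The choice of label becomes a concern when weakly bound diphosphate escapes during the recording, because its fading fluorescence can conceal a rise from a structural change. In that case you would seek an analog with a product Kd far below the protein concentration. Your myosin holds its products for tens of seconds, while you watch for a fraction of one. Almost nothing escapes in that window, so carry on with mantATP.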